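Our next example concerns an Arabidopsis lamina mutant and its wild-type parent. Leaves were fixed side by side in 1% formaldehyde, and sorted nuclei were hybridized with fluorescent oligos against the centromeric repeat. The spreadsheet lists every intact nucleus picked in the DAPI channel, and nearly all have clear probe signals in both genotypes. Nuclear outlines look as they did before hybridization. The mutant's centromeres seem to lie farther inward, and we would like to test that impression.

You can measure a locus only in nuclei where you detect it, and fixation can affect detection differently in different genotypes. When a mutant is blank, or lights up in only a minority of nuclei, formaldehyde is a suspect even if the wild type looks perfect. That is the reason for starting Marchantia NMCP knockouts at 0.1% and piloting concentrations in mutant and control together.

Is anything missing from our spreadsheet? The nuclei were chosen by DAPI, without reference to the probe, and almost every one has signal whichever plant it came from. Fixation is therefore not hiding a class of mutant nuclei. For this probe and material, 1% does the job, and there is no reason to repeat the experiment with less.

Go ahead with the ordinary analysis. Segment the signals, measure their distances to the nuclear boundary and account for nuclear size and shape, which often differ in lamina mutants. Compare the genotypes across independent preparations, and give the detection rates beside the distances.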